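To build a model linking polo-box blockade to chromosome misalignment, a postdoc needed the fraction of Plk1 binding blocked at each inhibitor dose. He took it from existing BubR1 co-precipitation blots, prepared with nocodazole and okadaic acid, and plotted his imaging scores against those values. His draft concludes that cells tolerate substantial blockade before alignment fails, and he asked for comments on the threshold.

The threshold may be too high. Inhibiting Plk1 probably reduces Cdk1 priming of BubR1, and neither reagent reliably prevents an indirect loss of a third to over half.

Rebuild the horizontal axis from the self-primed partner PBIP1/CENP-U. At each dose, express its phosphorylated band per unit bait as a fraction of vehicle, and plot one minus that fraction. Exclude doses that deplete this band in lysates. Repeat the series with binding-competent, inhibitor-resistant Plk1 to uncover losses unrelated to competition. Because other groups' results vary, check whether BubR1 falls on that bait before refitting.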